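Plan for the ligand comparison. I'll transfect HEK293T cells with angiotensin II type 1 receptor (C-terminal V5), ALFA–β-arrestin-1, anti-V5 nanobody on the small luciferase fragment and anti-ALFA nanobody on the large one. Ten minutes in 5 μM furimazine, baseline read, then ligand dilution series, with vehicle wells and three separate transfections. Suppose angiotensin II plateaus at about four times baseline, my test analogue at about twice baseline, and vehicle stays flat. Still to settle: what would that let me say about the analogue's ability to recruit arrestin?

Let's follow arrestin from the cytosol to the receptor, where the two nanobodies bring the luciferase fragments together. Some arrestin will lack a nanobody, and some recruitment will involve untagged endogenous arrestin. We miss those complexes, but should miss a similar share with either ligand.

Next, the complex can enter endosomes. The tags still face the cytosol, so it keeps emitting. Furimazine is gradually consumed, but flat vehicle wells and readings at matched times make that an unlikely source of such a large gap.

Could the analogue recruit just as much arrestin in a dimmer orientation? This receptor does support different arrestin conformations, but geometry would have to cut light per complex about threefold. With flexible tails and tethered fragments, fewer or shorter-lived complexes are the likelier explanation. Since both curves plateau, weaker binding alone cannot explain it.

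We can therefore say that the analogue recruits β-arrestin-1 and behaves as a partial agonist relative to angiotensin II in this assay. Subtracting baseline gives (2 − 1)/(4 − 1), or about one third of the maximal response. That describes the recruitment signal rather than an exact count of molecules, and any claim of bias would need a G-protein measurement too.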